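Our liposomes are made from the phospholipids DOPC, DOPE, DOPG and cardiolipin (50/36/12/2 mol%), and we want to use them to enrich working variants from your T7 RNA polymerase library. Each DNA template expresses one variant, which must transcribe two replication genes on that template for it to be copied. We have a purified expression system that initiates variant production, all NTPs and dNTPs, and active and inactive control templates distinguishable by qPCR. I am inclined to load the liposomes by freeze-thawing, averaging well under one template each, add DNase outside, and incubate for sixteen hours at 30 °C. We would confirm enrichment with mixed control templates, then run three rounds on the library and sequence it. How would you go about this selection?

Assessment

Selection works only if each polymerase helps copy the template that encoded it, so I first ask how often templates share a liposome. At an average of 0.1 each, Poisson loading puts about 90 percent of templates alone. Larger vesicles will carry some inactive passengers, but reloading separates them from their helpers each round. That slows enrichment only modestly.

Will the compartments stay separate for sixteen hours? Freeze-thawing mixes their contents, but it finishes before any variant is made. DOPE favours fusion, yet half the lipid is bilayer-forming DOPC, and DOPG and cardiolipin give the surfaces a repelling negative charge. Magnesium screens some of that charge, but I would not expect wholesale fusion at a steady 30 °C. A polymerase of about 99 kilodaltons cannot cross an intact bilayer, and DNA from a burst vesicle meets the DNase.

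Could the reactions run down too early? Expression may fade before sixteen hours, but enzymes already made can continue copying. A plateau would blur good variants with excellent ones, which is acceptable when the aim is to recover working polymerases.

Would it matter if small molecules passed between liposomes during that time? I cannot assume that a freeze-thawed membrane retains nucleotides perfectly. However, every liposome already receives all the NTPs and dNTPs, so exchanging them gives an inactive variant nothing that it lacks. What it needs is a working polymerase, the replication transcripts or their proteins, and all of those are too large to cross the bilayer. As you describe the system, transcription of the replication genes depends on the encoded variant, and your mixed controls will test that dependence.

I would keep your membrane and follow your plan, loading sparsely and adding DNase outside. Once qPCR confirms that the active control is enriched, carry out the three rounds and sequence the library. I am reasonably confident that working variants will come out ahead.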